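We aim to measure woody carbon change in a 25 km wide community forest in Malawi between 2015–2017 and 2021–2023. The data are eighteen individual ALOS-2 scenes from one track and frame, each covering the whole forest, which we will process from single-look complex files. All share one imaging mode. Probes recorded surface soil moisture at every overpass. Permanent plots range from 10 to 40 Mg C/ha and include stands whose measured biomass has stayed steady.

The analysis will use a conventional soil moisture correction. That approach can fail with annual mosaics, which join paths from different dates and carry provider adjustments that probably weaken the relation between brightness and wetness. Such products call for finding outlying path combinations across year pairs and downweighting the years responsible. Our inputs are individual scenes covering the entire forest. They contain no joins and have not been balanced against neighbouring paths, so their moisture response can be estimated directly.

1. We will calibrate, co-register and terrain-correct all scenes identically, then aggregate HV backscatter to one hectare in linear power.
2. Using the steady stands, we will regress backscatter on probe moisture, with an intercept for each plot. The slope may vary with woody cover, since open stands expose more soil.
3. Each scene will be brought to a common moisture level as corrected backscatter = observed backscatter − slope × (moisture − reference moisture). The reference will be the mean across overpasses.
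4. Corrected scenes and their dates will be averaged within each period with equal weights.
5. We will fit the biomass calibration to the permanent plots, apply it to both averages, subtract early from late, and divide by the years between the mean dates.
6. Uncertainty will combine variation among scenes, error in the moisture slope and calibration error.

Some steady plots will be withheld from fitting. After correction, they should show little change and no remaining trend with moisture. If a trend persists, we will revisit the form of the regression. Known clearings should appear as losses.

The plots lie below the roughly 50–75 Mg C/ha at which the signal saturates. Results will be reported as net change between periods, since averaging can hide short-lived disturbance.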